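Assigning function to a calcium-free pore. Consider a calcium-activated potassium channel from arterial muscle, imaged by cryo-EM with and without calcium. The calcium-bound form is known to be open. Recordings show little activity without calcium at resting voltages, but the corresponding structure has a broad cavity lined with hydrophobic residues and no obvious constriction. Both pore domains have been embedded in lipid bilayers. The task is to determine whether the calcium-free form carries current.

Most workers would begin by restraining the backbone for the entire simulation to compensate for the missing domains. This can make a closed pore conduct as well as an open one. Dewetting, the loss of cavity water that blocks ions, may require the inner helices to draw together and rotate hydrophobic side chains inward. The essential step is therefore to release the backbone. Apply this procedure to both structures.

1. Minimize, then let the cavity fill for about 50 ns under backbone restraints of 1000 kJ/mol/nm².
2. Remove all protein position restraints. Simulate for at least 200 ns without voltage, continuing until cavity water count, opposing inner-helix Cα distances, lining side-chain orientations and hinge hydrogen bonds plateau.
3. Run five to ten unrestrained replicas of roughly 1 µs in 1 M KCl at V = 300 mV. The field is E = V/Lz for box height Lz. The current is I = Ne/t for N net crossings in time t, with e the elementary charge.
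4. Verify that any compaction is modest, reproducible and absent from the open control, and that the tetramer survives.
5. Inspect for lipids entering between subunits, which can dry or collapse a pore. If necessary, add cavity dummy atoms that weakly repel only lipid tail carbons. Confirm that hydration and current match unmodified replicas without entry. Report the entry, whose physiological role is unsettled.
6. Check that hydration is similar at 150 mV and 0.15 M salt.
7. Optionally, repeat with restrained inner helices to quantify the effect of relaxation. Report deposited and relaxed conformations separately.

Assign a non-conducting state when hydration and current are both well below the control. Such a cavity may retain 40–80% of bulk water density.

These guidelines rest on narrow evidence, so rely on your own control. They do not identify the physiological closed state and may not resolve gating at the filter or a bundle crossing.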